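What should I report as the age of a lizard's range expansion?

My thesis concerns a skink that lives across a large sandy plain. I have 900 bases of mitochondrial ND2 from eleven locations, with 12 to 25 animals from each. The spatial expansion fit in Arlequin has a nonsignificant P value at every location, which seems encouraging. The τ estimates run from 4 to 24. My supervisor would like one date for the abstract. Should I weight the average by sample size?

**Best answer**

Hold off on any average. That model permits a spike at zero differences and one further peak. If your data have two nonzero peaks, τ tends to follow the dominant one, and the test can pass anyway. Locations with the same past can then give very different ages.

1. For every polymorphic location with at least ten sequences, plot the observed mismatch distribution against the fitted one. Note which peak τ follows and which it leaves out.
2. Pool locations that no major barrier separates, even if they are differentiated. This can reveal peaks lost locally by chance. Structure also generates peaks, so confirm that they recur within locations.
3. With one consistent nonzero peak and a good fit, report τ and its bootstrap interval. With two recurring peaks, or two groups of τ values, continue to simulation.
4. Model both one and two expansions in a program such as SPLATCHE, which may need modification for two. Let one grid fill, then launch the second expansion in an empty grid from about 50 founders. Begin with 50 × 50 demes, carrying capacity 50, migration rate 0.1 and growth rate 0.2, and adapt these to skinks. Take the times from your peaks and copy your sample sizes.
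5. Compare your data with the mean and 95% envelope of 1,000 replicates. Check that individual replicates vary as your locations do. Do not insist on significant Tajima's D or Fu's Fs, which can easily miss a double expansion.
6. Calculate years = mode × g/(2μL) for each supported peak, with g in years, μ per site per generation and L = 900. Give ranges over locations and plausible rates, since a tenfold lower rate means tenfold older dates.

If you end up with two dates, call them provisional. The approach rests on limited evidence and visual matching to tuned simulations. Secondary contact or old subdivision could give similar peaks that reflect lineage divergence, so map your haplotype clusters for contact zones and seek confirmation from nuclear loci.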